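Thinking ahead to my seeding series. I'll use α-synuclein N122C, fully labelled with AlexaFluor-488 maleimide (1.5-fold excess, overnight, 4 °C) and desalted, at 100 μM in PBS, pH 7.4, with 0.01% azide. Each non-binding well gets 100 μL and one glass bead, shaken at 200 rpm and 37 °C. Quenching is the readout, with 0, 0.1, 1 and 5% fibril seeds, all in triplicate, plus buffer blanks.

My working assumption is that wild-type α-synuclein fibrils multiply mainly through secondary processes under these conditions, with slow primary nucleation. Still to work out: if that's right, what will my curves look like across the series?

Let's follow the fluorophore from the labelling tube to the trace. It attaches at residue 122, and desalting removes the excess. Any free dye left behind stays bright throughout, raising our final plateau. It would have to dominate the signal to hide the transition, which is implausible when we start with only half an equivalent spare and then desalt.

Next, labelled monomer enters fibrils. Since every molecule carries a charged dye, could we be watching a different assembly mechanism? Position 122 lies in the already acidic, disordered C-terminal tail, outside the fibril core. The label could shift rates, but to change the pattern it would have to nearly abolish fibril multiplication or make primary nucleation swamp the seeds. Neither is likely at that site, although we shouldn't equate our absolute half-times with wild-type values.

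Finally, packing into fibrils quenches the dye, so fluorescence approximately tracks the remaining monomer above a residual floor. Protein could also be lost to the walls or bead, but each well holds roughly 150 μg, while a monolayer would take up roughly a microgram or less. That cannot mimic bulk conversion.

We therefore expect falling sigmoidal curves that shift earlier as we add seed. Unseeded wells should have the longest, most variable lag before an accelerating drop. Even 0.1% seed should clearly shorten that lag, because secondary processes amplify it. At 1% the lag will be shorter again, and at 5% it may almost vanish. In the low-seed range, half-time should fall roughly linearly with the logarithm of seed concentration, so each tenfold increase saves about 3.3 fibril-mass doubling times. Completed reactions should reach similar plateaus, and blanks should stay flat. That pattern supports secondary multiplication, although it won't separate surface-catalysed nucleation from fragmentation, which our shaken bead encourages.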